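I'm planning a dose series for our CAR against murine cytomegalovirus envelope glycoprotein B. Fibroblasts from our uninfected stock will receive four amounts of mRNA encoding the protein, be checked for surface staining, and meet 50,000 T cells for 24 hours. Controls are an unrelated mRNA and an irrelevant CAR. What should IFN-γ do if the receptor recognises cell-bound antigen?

Whenever one signal is credited to one source, I ask whether raising the dose also raises a second source. With infected targets it does: they release virions carrying glycoprotein B, which activate the CAR directly and can make cell recognition look stronger than it is. That requires virus in the well. Your fibroblasts receive the message for a single protein and cannot make virions.

Expect IFN-γ to increase with surface expression, perhaps to a plateau, while both controls stay low. Go ahead with the wells you have listed, and read that pattern as evidence that antigen expressed by these cells triggers your CAR.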